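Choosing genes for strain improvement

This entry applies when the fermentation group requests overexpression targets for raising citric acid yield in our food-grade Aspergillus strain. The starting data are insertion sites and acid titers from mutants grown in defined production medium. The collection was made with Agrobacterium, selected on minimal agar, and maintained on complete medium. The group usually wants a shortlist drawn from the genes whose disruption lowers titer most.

1. Test whether hits grow alone on minimal medium before ranking genes. Use washed spores from bacteria-free, single-spore cultures, with parent and rich-medium controls. Selection can admit auxotrophs, possibly fed by bacteria or untransformed hyphae.
2. Supplement poor growers in production medium with pooled, then individual, nutrients, and measure biomass and titer. Ranking by low titer concentrates starving strains.
3. Set aside hits whose growth and titer recover together, because overexpressing a gene needed merely for growth may add no yield. Confirm the remaining targets by complementation.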